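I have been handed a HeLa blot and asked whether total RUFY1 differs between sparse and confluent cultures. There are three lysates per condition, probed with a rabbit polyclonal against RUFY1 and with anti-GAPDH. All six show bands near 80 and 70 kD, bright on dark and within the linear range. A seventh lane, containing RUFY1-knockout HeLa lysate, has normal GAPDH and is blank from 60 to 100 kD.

Before I add two bands together, I need to know that both are RUFY1. Their sizes fit the long and short isoforms, but an unrelated protein can run at an isoform's position. That is the concern with Santa Cruz sc-398740 in HeLa, where the 70 kD band survives knockdown. With that antibody I would measure only the 80 kD band and call it long-isoform RUFY1, since a constant extra band drags fold changes toward one.

This membrane was probed with a different antibody, and the knockout lane has neither band. Its GAPDH shows that lysate was loaded and transferred. An unrelated protein would still be visible there, so both bands depend on RUFY1. I can sum them as usual.

1. I will box the 80 and 70 kD bands in every lane, keeping box sizes consistent and taking background from a nearby empty region.
2. For each band, including GAPDH, I will calculate S = area × (band mean − background mean).
3. I will combine the isoforms and correct for loading with T = (S₈₀ + S₇₀)/S_GAPDH.
4. I will divide every T by the average T of the sparse cultures on this membrane. That gives three relative values per condition to compare.
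5. I will put the same boxes on the knockout lane, where the value should be close to zero, and record it with the rest.
6. I will label the graph as total RUFY1, stating that both isoforms were summed and giving the antibody and lot.

Dropping the lower band here would throw away real protein and could hide a change in the short isoform. If we switch antibodies later, the new one will need its own knockout lane. For this blot, the sum answers the question I was asked, so I am going ahead.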